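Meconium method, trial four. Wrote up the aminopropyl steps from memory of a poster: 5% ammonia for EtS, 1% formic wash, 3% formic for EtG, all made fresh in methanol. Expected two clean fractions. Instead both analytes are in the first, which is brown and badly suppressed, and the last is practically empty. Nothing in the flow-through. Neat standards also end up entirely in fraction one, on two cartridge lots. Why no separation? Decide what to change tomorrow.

I've most likely misremembered the first solvent: the ammonia should be in acetonitrile. In methanol it releases both analytes and the pigment together. In acetonitrile it releases EtS while EtG and impurities stay bound, probably by polar interactions. Neat standards on two lots rule out matrix and a bad batch.

Tomorrow I'll run standards first, keeping every fraction and using 1 mL portions per 100 mg cartridge:

1. I'll load as before, wash with methanol and dry for 3 minutes.
2. I'll elute EtS with fresh 5:95 ammonium hydroxide (25% stock)/acetonitrile.
3. I'll remove impurities with 1% formic in methanol, rinse with methanol and dry again.
4. I'll elute EtG with 3% formic in methanol. If it lags, I'll add 10 to 20% water.
5. I'll evaporate the eluates separately, since mixing them wet forms suppressing ammonium formate.

Then I'll try spiked meconium. Sorbent brands may differ, so if EtG appears in the 1% wash, I'll weaken it. If suppression persists, I'll pass the aqueous reconstituted fraction through C18. If the split stays poor, I'll elute both together, clean up through C18 and let the LC separate them.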